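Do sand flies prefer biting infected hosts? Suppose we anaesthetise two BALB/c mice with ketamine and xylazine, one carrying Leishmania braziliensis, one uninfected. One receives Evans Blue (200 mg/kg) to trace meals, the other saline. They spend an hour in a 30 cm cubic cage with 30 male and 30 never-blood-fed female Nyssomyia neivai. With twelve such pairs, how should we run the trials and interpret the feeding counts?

We first ask whether the dye could steer the flies. They locate hosts mainly by carbon dioxide, odour and warmth, whereas Evans Blue is non-volatile and largely bound to albumin, so a strong effect is unlikely. We are also free to choose which mouse receives it. Dyeing the infected mouse in six pairs and the uninfected mouse in the other six prevents any modest dye effect from consistently favouring either infection status.

We match mice for sex, age and weight, give equal injection volumes, and keep both equally warm and anaesthetised throughout the hour. We balance left and right positions within each dye assignment, use clean cages and fresh flies of similar age, and run trials at the same time of day in dim light.

Afterwards, we collect the females and score each as blue-fed, red-fed or unfed, blind to the assignment and against known meals. Males do not take blood and are not counted. For each cage, we calculate the proportion of fed females that used the infected mouse. Because flies in one cage share the same hosts, our replicates are the twelve pairs, analysed with a binomial model allowing for variation between pairs.

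We report the overall proportion with its 95% confidence interval. An interval wholly above 50% indicates a preference for infected mice, one wholly below indicates a preference for uninfected mice, and one spanning 50% means we have detected no preference.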